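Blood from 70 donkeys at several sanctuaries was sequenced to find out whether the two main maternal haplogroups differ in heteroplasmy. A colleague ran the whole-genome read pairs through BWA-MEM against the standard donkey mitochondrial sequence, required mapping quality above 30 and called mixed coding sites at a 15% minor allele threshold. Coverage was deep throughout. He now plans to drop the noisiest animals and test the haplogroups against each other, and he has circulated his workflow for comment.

He should remap before dropping or comparing any animals. The standard sequence belongs to one of two deeply divergent haplogroups, and donkeys from the other can show substantially more apparent heteroplasmy simply because they were aligned to it. His coverage and filters do not protect against this. One untested explanation is that real mitochondrial reads are lost in divergent stretches, giving nuclear copies a larger share. Modest divergence across the whole molecule is therefore no reassurance.

I would revise the workflow as follows.

1. Retain the noisy animals, and assign haplogroups from a coding-region tree based on the current mapping.
2. Find a complete sequence close to the root of each haplogroup. Reject candidates with gaps, nonsense variants, many private changes or clusters of reversions.
3. Run every donkey against each sequence separately. In both runs, use deduplicated, properly paired primary alignments, mapping quality above 30, base quality of 20 or more, at least five reads and a minor allele fraction of 0.15 or more.
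4. Record mixed and missing coding sites, and use a signed-rank test to compare the runs within each haplogroup. Bias is indicated when each group looks cleaner on its own reference.
5. Test the haplogroups against each other using only each donkey's matched alignment. This is the change that matters most.
6. Only then remove animals whose mixed or missing counts exceed the upper quartile by more than 1.5 interquartile ranges. Derive common limits if the groups' distributions agree and separate ones otherwise, and show the comparison before and after removal.

If a haplogroup gap closes, he should report a probable mapping artifact, which is not proof of identical biology. Some extreme animals may persist, and without independent validation the remaining calls could still be nuclear copies or contamination.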